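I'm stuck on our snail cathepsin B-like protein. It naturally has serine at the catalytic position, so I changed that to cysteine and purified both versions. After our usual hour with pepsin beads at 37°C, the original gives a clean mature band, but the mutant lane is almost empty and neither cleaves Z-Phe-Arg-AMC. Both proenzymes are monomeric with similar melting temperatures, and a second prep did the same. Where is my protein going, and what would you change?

Most likely you've restored protease activity, and the mutant digests itself once pepsin removes the propeptide. That would explain both blank assays: the serine version survives but is inactive, and the cysteine version is gone before you test it.

Activate both versions at room temperature with 2 mM DTT, plus a mutant sample with 100 µM E-64, which doesn't inhibit pepsin. Sample at 0, 2, 5, 15, 30 and 60 minutes, stop with 10 µM pepstatin, spin out the beads and assay immediately, as activity may peak within minutes. Boil supernatants and beads in SDS buffer straight away for a gel. E-64 is an unreliable quench here, because a naturally inactive protein may carry other substitutions that weaken inhibitor binding.

1. If activity peaks and fades with the mature band, or E-64 rescues that band, autolysis is likely. Activate briefly at room temperature or on ice, keep the protein dilute, and assay immediately. For a stock, try activating without reductant in about 1 mM MMTS, which reversibly blocks the cysteine, then desalt and restore activity with 5 to 10 mM DTT in the assay.

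2. If it disappears despite E-64, it could still be autolysis, so try MMTS here too. Alternatively, pepsin may be digesting a mature form that is unstable in acid. Proenzyme melting temperatures wouldn't reveal this, because the propeptide stabilises the fold. Use fewer beads at pH 4.5 and a lower temperature.

3. If it turns up with the beads, it has stuck or precipitated. A spun sample incubated without beads distinguishes these. Use soluble pepsin and 0.01% Brij-35 for sticking, or milder pH and less protein for precipitation.

I'd also try activating directly in the plate, with soluble pepsin, DTT and 50 µM substrate at pH 4.5, so that even short-lived activity leaves accumulated AMC. Include the serine version, pepsin alone and an E-64 well. If you still see no signal, try fluorescent casein with pepstatin, or labelling with DCG-04, since this protein may not like Z-Phe-Arg-AMC.

Call activity restored if both mutant preps cleave substrate while the processed serine version and pepsin alone stay at background. Yours may be fully E-64 sensitive, but weak inhibition or no labelling with DCG-04, an E-64 derivative, wouldn't overturn that result.

Should pepsin remain too harsh, engineer a TEV site at the propeptide junction, cleave near neutral pH, and acidify only when assaying.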